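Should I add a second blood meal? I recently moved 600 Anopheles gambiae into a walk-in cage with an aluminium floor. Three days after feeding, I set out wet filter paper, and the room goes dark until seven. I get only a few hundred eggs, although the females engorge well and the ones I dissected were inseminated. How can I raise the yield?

A dish count measures only the eggs that reach the dish. In a big, dark cage, Anopheles gambiae often lay on reflective flooring, probably because it resembles water and the dish is hard to find. Before changing the feeding, give the dish a night light.

Cover a soaked sponge with filter paper in a Petri dish about 16 cm wide. Before dusk, set it next to the shelter where your females rest. Point a cool lamp at it, just bright enough to pick it out, with little spill onto the aluminium. **Leave that lamp on until morning.** Keep the normal room cycle, but make sure its timer does not also cut the lamp's power.

This advice comes from experience in one facility, and no best brightness is known, so alternate lit and unlit collections. Clean some marked floor patches beforehand, count their eggs in the morning and scale up to the whole floor. Divide dish eggs by dish plus floor eggs, and settle on the dimmest light that keeps this fraction high.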